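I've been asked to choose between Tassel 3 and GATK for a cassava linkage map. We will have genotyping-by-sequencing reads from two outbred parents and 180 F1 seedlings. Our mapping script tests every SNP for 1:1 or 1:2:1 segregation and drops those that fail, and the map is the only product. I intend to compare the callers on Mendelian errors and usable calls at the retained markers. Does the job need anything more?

The thing to rule out is a pile of false SNPs that my comparison would never see. In a cassava F1 family, Tassel 3 can produce about 30 times as many as GATK 3.4, even with a far stricter genotype quality (GQ) cutoff. That excess sits at apparently monomorphic sites, where under a fifth of the called plants are heterozygous. If I were delivering an unfiltered SNP list, I would have to count errors there too.

But our script drops everything that fails 1:1 or 1:2:1. Both ratios require about half the seedlings to be heterozygous, so those sites cannot reach the map, whichever program calls them. The markers I meant to compare are exactly the ones we will use.

I'll run both callers at several GQ cutoffs, since their scales differ, and pass each output through the script. Then I'll compare Mendelian errors at settings that retain equal numbers of calls. I expect similar accuracy, and if it is close, I'll take whichever caller is easier for us to run.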